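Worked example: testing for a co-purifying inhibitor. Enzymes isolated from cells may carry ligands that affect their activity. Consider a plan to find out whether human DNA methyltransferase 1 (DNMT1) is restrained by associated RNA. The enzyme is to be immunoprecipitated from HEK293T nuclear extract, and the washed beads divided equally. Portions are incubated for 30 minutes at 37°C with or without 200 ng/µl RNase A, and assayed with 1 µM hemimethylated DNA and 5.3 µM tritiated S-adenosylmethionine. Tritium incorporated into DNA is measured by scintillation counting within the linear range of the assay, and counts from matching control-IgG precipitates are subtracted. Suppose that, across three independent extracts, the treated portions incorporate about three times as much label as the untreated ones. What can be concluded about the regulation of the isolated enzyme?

If I imagine this result misleading me despite clean controls, the culprit has to be something the RNase addition does to DNMT1 besides removing RNA. The IgG beads would miss that, because they carry essentially no enzyme.

My first candidate is proteolysis. DNMT1 has autoinhibitory N-terminal domains, and clipping them off can raise its activity. But RNase A is not a protease, so I would need a contaminant that cleaves a substantial share of the enzyme in 30 minutes while sparing the catalytic region. Even if clipping gave tenfold activation, over a fifth of the molecules would need cutting to triple the total. That is unlikely with a purified, protease-free preparation. Proteases carried over from the extract should be scarce after washing, and both portions receive the same warm incubation.

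Next I wonder about RNase A simply as added protein. At 200 ng/µl it is roughly 15 µM, and it is basic enough to bind DNA. If it stays in the assay, though, covering the substrate would more probably reduce methylation than triple it. It could also stabilise DNMT1 as a carrier, but the untreated enzyme would have to lose about two thirds of its activity, with RNase preventing nearly all of that loss. That seems a lot for a bead-bound enzyme in half an hour. By comparison, RNA is a polyanion that can bind DNMT1 and compete with DNA, so its removal explains the increase directly.

I would conclude that the isolated DNMT1 is restrained by co-purifying RNA, with digestion raising activity about threefold under these conditions. The experiment does not identify the RNA, show whether it acts directly or through a partner, or establish that the association existed before lysis. Adding purified RNA back after removing the RNase would be the natural next step towards the mechanism.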